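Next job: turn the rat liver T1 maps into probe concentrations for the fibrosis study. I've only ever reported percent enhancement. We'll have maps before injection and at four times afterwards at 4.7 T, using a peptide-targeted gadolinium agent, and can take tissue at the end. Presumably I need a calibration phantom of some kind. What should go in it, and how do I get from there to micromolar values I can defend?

Use the phantom to get r1, convert with C = (1/T1 post − 1/T1 pre)/r1, and validate against Gd measured by ICP-MS in the terminal tissue. With T1 in seconds and r1 in mM⁻¹ s⁻¹, multiply by 1,000 for micromolar Gd, then divide by the number of Gd per probe.

- Fill tubes with your actual agent at 0, 25, 50, 100, 200 and 400 µM Gd, verified by ICP. Liver homogenate is the closest matrix, while plasma is easier and keeps better. Add a buffer series to reveal binding effects.
- Scan at 4.7 T and 37 °C with the animal protocol, and check it against inversion recovery. Variable flip angle maps need B1 correction.
- Use respiratory gating and matched liver regions, avoiding large vessels. Repeat a baseline scan to establish your detection limit.
- Collect weighed liver samples immediately after the last map, including uninjected controls. Don't perfuse, because the images include blood. Convert nmol/g to µM using about 1.05 g/mL.

Plot the final change in 1/T1 against tissue Gd across animals. That slope is your effective in vivo relaxivity, and I'd prefer it if it disagrees with the phantom. Check fibrotic and control livers separately.

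Earlier time points remain estimates because the bound fraction changes, so sacrifice a few extra animals early if those values are central. Report ΔR1 alongside the concentrations.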